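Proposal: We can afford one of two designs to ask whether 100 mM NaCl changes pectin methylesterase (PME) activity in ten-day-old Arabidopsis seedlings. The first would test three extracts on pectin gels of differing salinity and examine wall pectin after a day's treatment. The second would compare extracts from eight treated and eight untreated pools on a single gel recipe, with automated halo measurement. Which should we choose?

Review: The designs differ in whether the factor of interest is still present while the enzyme works. A uniform assay is good at telling how much active enzyme can be recovered. It achieves that by levelling the chemical conditions, including any through which a treatment was acting.

In the second design, the levelled condition is salinity itself. Its extra replicates would give a precise estimate of little or no difference, and lend authority to the mistaken claim that salt has no bearing on PME.

Take the first design, because salt probably activates the PME that seedlings already have. Make the extracts with 500 mM KCl, keeping NaCl out until the assay. Load 5 µg protein from each, in equal buffer volumes, on gels supplemented with water or 100 mM NaCl. Put boiled extract on both in case salt alters staining, and compare each extract with itself. A gel cannot show what happens in the plant, so protect the budget for the wall analysis. Spot 5 µg sugar from treated and untreated walls and probe for de-esterified pectin with 2F4, supported by JIM5 or LM18, since LM19 and LM20 alone can miss the change.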